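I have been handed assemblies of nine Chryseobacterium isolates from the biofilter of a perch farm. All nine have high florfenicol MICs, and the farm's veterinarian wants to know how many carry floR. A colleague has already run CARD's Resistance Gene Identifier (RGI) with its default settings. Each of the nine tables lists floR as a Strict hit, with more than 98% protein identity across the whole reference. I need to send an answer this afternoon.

Could this count be too low? That happens when a real gene differs enough from the reference to fall below its bitscore cutoff. RGI then classes it as Loose and omits it from the default table, a particular concern in genera that CARD covers poorly. If any isolate lacked a hit, I would include Loose hits, judge their identity and coverage, and consult ResFinder before calling it negative.

But all nine already have a Strict hit. Revealing Loose hits cannot add a carrier when every isolate is counted. A Strict label can sometimes sit on a distant match, but these are nearly identical to the reference along its full length, so I have no reason to doubt them. The existing run answers the question.

I will report floR as detected in all nine, with each hit's identity and coverage and the RGI and CARD versions. I will put the MICs alongside and describe them as consistent with the gene, since carriage alone does not prove what causes the resistance.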